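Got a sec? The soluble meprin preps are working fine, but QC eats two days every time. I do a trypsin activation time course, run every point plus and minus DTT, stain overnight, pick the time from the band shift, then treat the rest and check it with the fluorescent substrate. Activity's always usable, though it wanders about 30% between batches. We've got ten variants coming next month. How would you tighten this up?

Pick the activation time from the fluorescent assay, which measures what you need and should cut QC to half a day.

- Fix the meprin concentration, trypsin ratio and temperature, using single-use trypsin aliquots.
- Sample at 0, 5, 15, 30, 60 and 120 minutes into excess soybean trypsin inhibitor, then read initial rates together. Include a trypsin-plus-inhibitor blank, and avoid EDTA and DTT.
- Activate the bulk at a time comfortably on the plateau. Do this course once per variant, then just check endpoints.
- Keep one rapid-stained, reduced gel of before and after samples, to distinguish poor activation from poor catalysis.
- Put a frozen, activated reference and a fluorophore standard on every plate.

If the reference also wanders by 30%, the assay is responsible. Otherwise, check protein concentration and completeness of activation.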